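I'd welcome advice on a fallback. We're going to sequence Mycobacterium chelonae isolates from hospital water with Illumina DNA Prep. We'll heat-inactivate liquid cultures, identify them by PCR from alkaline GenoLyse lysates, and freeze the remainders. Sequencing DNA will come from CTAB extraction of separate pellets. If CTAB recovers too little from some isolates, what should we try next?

Before regrowing anything, consider the material that you've excluded because of how it was treated. What a test reads can persist through processing that ruins much else. Coral algae killed by formalin reportedly still keep out trypan blue if they were alive at fixation, though no one knows why.

Your frozen lysates may be similarly underrated. Alkali is expected to leave single strands that can't be tagmented, so you could lose isolates whose DNA is usable.

For tuberculosis cultures, precipitated and bead-cleaned GenoLyse extracts can sequence comparably to CTAB extracts. That is unexplained, and your species and frozen storage need their own test. Take a strong lysate from an isolate that worked with CTAB. Add a tenth volume of 3 M sodium acetate and about five volumes of cold ethanol, chill for an hour, pellet, wash, redissolve and bead-clean. Run a 600 bp PCR, because yield can mislead: Xpert buffer gives high-yield tuberculosis extracts that fail both PCR and libraries. Then compare mapping and depth before committing the scarce samples.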